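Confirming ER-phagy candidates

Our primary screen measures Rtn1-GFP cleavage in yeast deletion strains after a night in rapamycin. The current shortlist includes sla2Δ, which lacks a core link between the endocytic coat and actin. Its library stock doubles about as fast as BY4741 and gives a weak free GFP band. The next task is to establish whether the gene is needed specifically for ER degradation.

1. Expect a sick remake. This deletion should impair growth, so our vigorous stock may be suppressed. Severe actin-patch defects usually make overnight rapamycin unusable, and extra culture cannot correct for death.
2. Compare stock, parent and new knockouts on plates at 25 and 37 °C. If only new knockouts are heat sensitive, plan from them, although this is indirect evidence of suppression.
3. Count dead cells at three and 16 hours, because survival sets the window. Viable knockouts can stay on the standard protocol.
4. Otherwise, use a degron, which leaves little time for adaptation. Apply 250 µM auxin for 90 minutes, verify protein loss, then add 200 ng/mL rapamycin. Run vehicle and auxin-treated untagged controls to expose treatment artifacts.
5. Image at zero and three hours, since acute loss can also kill overnight. The percentage of Atg11 puncta overlapping Atg40 normally rises about threefold, and less in defective cells.
6. Blot milder mutants, such as osh2Δ osh3Δ, because imaging misses degradation. Report free GFP over free plus fused GFP, relative to wild type.
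7. Assay GFP-Atg8 cleavage to rule out general autophagy failure.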